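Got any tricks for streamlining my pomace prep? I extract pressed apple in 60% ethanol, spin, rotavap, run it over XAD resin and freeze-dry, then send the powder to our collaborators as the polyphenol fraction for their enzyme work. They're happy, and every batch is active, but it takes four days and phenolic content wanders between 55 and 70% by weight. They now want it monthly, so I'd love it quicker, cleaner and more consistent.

I'd extract with hot water and load straight onto the resin, which removes the first rotavap and should get you to two or three days. You'll recover fewer large procyanidins and quercetin glycosides, so have your collaborators compare one batch first.

1. Freeze one large, mixed lot of pomace in monthly portions straight after pressing. Variety and browning probably explain much of your spread.
2. Extract twice for 15 minutes in 10 mL/g water at 85 to 90 °C, adding the pomace gradually so the heat inactivates polyphenol oxidase.
3. Cool, acidify to pH 3 and spin.
4. Load a fixed amount at two bed volumes per hour, checking for breakthrough.
5. Wash with about five bed volumes of water, until Brix reads zero, since leftover sugar lowers purity.
6. Elute with three bed volumes of 70% ethanol, rotavap at 40 °C and freeze-dry in a thin layer. Store desiccated at −20 °C.

If activity drops or pectin clogs the column, keep your 60% ethanol, sonicate twice for 20 minutes, and evaporate only until a modest dilution brings it below 5% ethanol.

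Apple's thaumatin-like protein can survive aqueous alcohol extraction and may itself inhibit enzymes. Your resin may already remove it, but check old and new powders by reducing SDS-PAGE for a Coomassie band near 33 kDa. If it's there, remove it by ultrafiltration, check phenolic recovery and have your collaborators compare activity before and after.

The biggest saving may be making six months' supply at once and shipping aliquots. Keep some as a reference for Folin, HPLC and activity comparisons with the next batch.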